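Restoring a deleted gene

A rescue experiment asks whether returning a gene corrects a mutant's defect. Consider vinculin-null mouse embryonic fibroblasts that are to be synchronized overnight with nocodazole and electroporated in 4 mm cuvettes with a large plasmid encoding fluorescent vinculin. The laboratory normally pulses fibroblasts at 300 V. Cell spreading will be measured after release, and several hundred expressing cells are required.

The normal pulse may leave too few cells to measure. After overnight nocodazole, large-plasmid delivery at 300 V is lethal to most cells of one mouse fibroblast line, but 250 V following a 15-hour treatment spares roughly four-fifths or more.

Because laboratories report differing outcomes, verify the choice locally. Divide one pretreated culture, including its floating cells, into equal samples with the same DNA. Apply 250 V, 300 V or no pulse, the last providing a survival reference. Count living fluorescent cells the following day. Perform the rescue at 250 V unless that count favours 300 V.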